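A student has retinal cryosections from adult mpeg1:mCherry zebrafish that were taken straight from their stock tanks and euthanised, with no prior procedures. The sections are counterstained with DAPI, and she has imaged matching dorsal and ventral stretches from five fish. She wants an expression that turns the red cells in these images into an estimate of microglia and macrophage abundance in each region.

A reporter count R equals the true count N multiplied by the labelled fraction f, so N = R / f. In the first days after a destructive retinal lesion, f drops below one, and N must instead be estimated from L-plastin staining, checked with Mpx and H&E. These fish were never injured, so essentially all their retinal leukocytes express mCherry. Thus f ≈ 1 and N ≈ R. She should count intact nuclei surrounded by mCherry and report 100 × R / length in µm, measured along the outer nuclear layer's base.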